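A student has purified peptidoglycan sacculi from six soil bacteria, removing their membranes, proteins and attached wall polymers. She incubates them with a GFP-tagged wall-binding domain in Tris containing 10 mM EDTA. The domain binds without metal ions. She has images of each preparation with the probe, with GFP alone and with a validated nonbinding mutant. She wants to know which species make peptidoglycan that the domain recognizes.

Start from where the light comes from. At equilibrium, for one class of sites,

signal ≈ background + k × N × P / (Kd + P),

where k is brightness per bound probe, N counts accessible sites, P is free probe concentration and Kd is the dissociation constant.

On whole cells, EDTA can move N in either direction. It uncovers deep sites, but it also releases lipopolysaccharide and disrupts S-layers, which may carry sites of their own. It could raise Kd too, if binding needs divalent cations. A dark treated cell is therefore ambiguous, and surveys of native surfaces need untreated cells of every species.

Here the material is purified peptidoglycan, a covalent network with no outer layer left to shed. EDTA removes none of its sites, and this domain has no metal requirement. The ordinary reading follows.

Image all preparations at the same exposure and subtract the GFP-only background. Count a species as positive when its sacculi are clearly brighter with the probe than with the mutant. Report the others as showing no detectable binding to purified peptidoglycan.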